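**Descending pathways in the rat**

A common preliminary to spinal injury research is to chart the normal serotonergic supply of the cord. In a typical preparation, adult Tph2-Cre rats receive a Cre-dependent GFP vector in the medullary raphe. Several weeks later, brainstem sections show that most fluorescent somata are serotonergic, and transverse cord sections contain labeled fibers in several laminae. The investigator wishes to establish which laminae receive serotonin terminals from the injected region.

Transmitter identity must be established in the cord itself. Both lox-stop-lox and FLEX vectors can express in cells lacking Cre, and non-serotonergic medullary neurons also project spinally. A small minority of labeled somata could therefore supply much of the GFP in one lamina.

1. Label sections from every candidate field for GFP, serotonin transporter (SERT) and serotonin, using spectrally distinct secondaries.
2. Acquire confocal stacks at 63×/1.4 and one Airy unit.
3. Score a fiber as serotonergic only where either marker accompanies it across consecutive planes. A single intersection is insufficient.
4. Calculate specificity, per lamina and rat, as colabeled GFP axon length divided by total GFP axon length.
5. Chart only confirmed fields, listing GFP-only fibers separately as unconfirmed.

Weak staining can hide a true serotonin axon, so check that neighboring GFP-negative serotonin fibers are visible at the same depth. Injected Cre-negative rats reveal leak but cannot identify individual axons in other animals. Estimates from ascending mouse pathways may not transfer to rat cord, and the rate should be measured for each preparation.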